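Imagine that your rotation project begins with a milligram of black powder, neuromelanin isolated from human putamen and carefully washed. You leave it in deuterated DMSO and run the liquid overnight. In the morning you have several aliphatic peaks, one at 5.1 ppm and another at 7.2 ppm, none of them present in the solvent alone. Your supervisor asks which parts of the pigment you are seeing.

You will be tempted to say that melanin is aromatic, so 7.2 must be melanin. But think about how much is in that tube. About five percent dissolves, which is fifty micrograms. Against so little, any passenger on the powder looks important, and your blank never touched the powder.

So keep the pellet, and extract it again, two or three times. Give it 0.7 mL of fresh solvent and 48 hours of very slow stirring each time. You don't need to sonicate. Spin it down and record every clear supernatant the same way, with water suppression and around 8,000 scans at 400 MHz. Expect 7.2 to disappear while the lipid dolichol stays at 1.6, 2.0 and 5.1.

Then run DOSY, which sorts signals by diffusion. If something moves faster than the 5.1 peak, suspect a small contaminant. Only now do you assign, checking with COSY and HSQC.

What do you tell your supervisor? You are mostly seeing the pigment's lipids. The melanic part has too few protons to show up.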